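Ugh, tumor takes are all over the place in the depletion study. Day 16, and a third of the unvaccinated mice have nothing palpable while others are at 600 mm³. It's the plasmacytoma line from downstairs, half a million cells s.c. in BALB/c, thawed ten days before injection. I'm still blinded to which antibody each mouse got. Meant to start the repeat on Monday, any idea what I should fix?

First have a colleague check takes against the code while you stay blinded, since a third could be one antibody arm. Some plasmacytomas provoke T cell rejection, which depletion prevents. Some may also express CD4, so anti-CD4 could hit the tumor directly, besides removing regulatory T cells. Before Monday, stain your cells with each depleting clone. If positive, replace that arm with T cell transfers or knock the target out of the tumor.

If failures span groups, my best bet is the cells, since ten days may leave a plasmacytoma poorly recovered. Use log-phase cultures above 90% viability, keep them on ice, remix before each syringe and inject within 30 minutes. Failures clustered by injection order or operator suggest settling, cell death or leakage.

If isotype controls are erratic too, postpone Monday. Test for mycoplasma, confirm the dose and BALB/c substrain used downstairs, and pilot 0.5, 1 and 2 million cells in five mice each. Should takes stay patchy, ask for a vial that recently grew well in mice.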